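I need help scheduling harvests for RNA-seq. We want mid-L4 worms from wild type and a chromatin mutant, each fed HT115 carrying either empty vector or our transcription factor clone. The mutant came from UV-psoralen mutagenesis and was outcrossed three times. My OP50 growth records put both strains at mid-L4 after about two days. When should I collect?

Most people would reuse the two-day timing. However, background mutations that OP50 conceals can roughly double development time on HT115, even with empty vector, so you might sequence the wrong stage and blame the wrong gene. RB2355's copper-importer lesion behaves this way, although how many stocks do is unknown.

First time several outcrossed lines beside wild type and an independent allele on pure empty-vector HT115. Bleach to obtain eggs, as 1% OP50 can hide the lag. Choose a line matching the independent allele, and schedule harvests from its HT115 timing.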